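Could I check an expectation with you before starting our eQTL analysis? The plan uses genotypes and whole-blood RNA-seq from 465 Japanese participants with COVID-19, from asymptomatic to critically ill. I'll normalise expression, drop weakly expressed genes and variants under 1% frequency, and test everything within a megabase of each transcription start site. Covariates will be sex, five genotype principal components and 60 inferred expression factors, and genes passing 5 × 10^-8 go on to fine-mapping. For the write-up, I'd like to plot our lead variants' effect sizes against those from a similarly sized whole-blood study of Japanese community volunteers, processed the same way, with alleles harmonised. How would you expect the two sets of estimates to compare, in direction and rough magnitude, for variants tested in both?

I'd expect them to agree closely. The great majority of your lead variants, probably well over 90% as a rough guess, should have the same sign in both studies, with effects of similar size lying near the diagonal.

The thing I'd pause over is that all your participants are infected, some critically. That changes blood a lot, with more neutrophils, fewer lymphocytes and strong interferon responses. Could it obscure ordinary genetic regulation across the board? It would have to change how the two alleles differ at most loci, or add enough variation to swamp those differences. But a cis variant generally acts by altering a nearby promoter, enhancer or splice site, and an allele that lowers expression usually still does so when the gene's overall level moves. Your 60 expression factors should also absorb much of the variation from severity and cell composition. And with 465 people and a threshold of 5 × 10^-8, you're selecting strong effects, which tend to carry over well between conditions.

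Then I think about what the studies share. The tissue and processing are the same, and the common ancestry means similar allele frequencies and linkage disequilibrium, so your lead variant should tag the same causal variant in the volunteers. Their sample size is similar too, so their estimates should be about as precise as yours.

As for magnitude, because you're choosing the leads in your own data, your estimates will be slightly inflated, mostly near the threshold. With yours on the horizontal axis, I'd expect a slope a little below one, very roughly 0.8 to 1, and a correlation of around 0.9. A minority of genes, such as some that respond to interferon or are specific to one cell type, may really differ, and they should stand out against an otherwise tight diagonal. I'd go ahead as planned.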